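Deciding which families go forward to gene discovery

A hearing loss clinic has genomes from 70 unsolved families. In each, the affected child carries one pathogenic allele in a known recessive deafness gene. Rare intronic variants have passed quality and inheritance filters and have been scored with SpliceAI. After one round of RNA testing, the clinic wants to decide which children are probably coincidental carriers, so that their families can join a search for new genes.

A child appears to have only one faulty allele when the second acts in a way the annotation misses. Damage to a branchpoint, the intronic nucleotide that starts the splicing reaction, is one such way. It can score modestly or even zero in SpliceAI, so even a lowered cutoff may send a solvable family into gene discovery.

Before transferring anyone, run BPHunter on the filtered variants, whatever their SpliceAI scores. Keep substitutions and deletions touching a branchpoint or the two bases upstream on the transcribed strand, with a BPHunter score of at least 3 out of 10. Put whole-motif deletions and changes at the branchpoint or −2 first, especially where the intron has no other branchpoint.

Make a second list of variants creating an acceptor dinucleotide between the branchpoint and natural acceptor, however weak the new site looks.

Reserve assays for both lists beside the SpliceAI hits, and look for exon skipping and intron retention. Many will be negative. Only then transfer the remaining families, noting that insertions and distal or newly created branchpoints remain poorly examined.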